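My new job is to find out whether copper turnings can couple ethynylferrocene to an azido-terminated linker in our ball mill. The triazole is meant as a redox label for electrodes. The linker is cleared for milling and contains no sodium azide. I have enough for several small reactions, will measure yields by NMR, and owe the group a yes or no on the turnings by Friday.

Ordinarily I would judge from one short, additive-free run, but that can undersell copper metal. With a bulky tetraphenylethene pair over mesh, sodium ascorbate roughly triples the three-hour yield, possibly by liberating Cu(I), and eight hours with it more than doubles that. I cannot assume the same for ferrocene over turnings. I will mill 0.025 mmol portions with and without 1.0 equivalent (5.0 mg), taking NMR yields against an internal standard at three and eight hours. I will keep whatever clearly helps and say no only if both eight-hour yields are low.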